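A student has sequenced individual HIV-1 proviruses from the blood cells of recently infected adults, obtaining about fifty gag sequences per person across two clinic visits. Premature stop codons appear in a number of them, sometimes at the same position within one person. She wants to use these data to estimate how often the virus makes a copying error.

**What should she check before counting?**

She should look for excess guanine-to-adenine changes at tryptophan codons in APOBEC3-preferred contexts. Host editing is common in cellular HIV-1 DNA and can swamp copying errors, so a simple total could mostly measure editing. If it is present, its target sites need their own rate.

**Do matching stops represent one mutation or several?**

At editing targets, they often represent several. With fifty genomes and 5% of targets edited, merging matches would discard over half the edited stops. She should merge these only given evidence of descent, such as shared linked mutations outside hotspots. Elsewhere, coincidence is negligible and defective genomes can persist, so matches within one person's founder lineage count once across both visits.

**How does she obtain the rate?**

Using the remaining sites, she calculates μ = 3N/T, assuming equally likely substitutions. N counts independent events, and T sums possible stop-creating substitutions over every sequence, including identical ones. She reports an exact Poisson interval, the repeats and the unmerged estimate.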